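The S94A mutation is meant to reveal which effects of the gene regulator YAP need its partner TEAD. However, it also weakens YAP's association with SRF, another partner. Some mammary responses therefore vanish with the mutant even though they grow stronger when TEAD itself is depleted.

Sec22b knockdown is meant to reveal whether dendritic cells need supplies from the endoplasmic reticulum to present antigen. It can also remove endosomes bearing IRAP, an enzyme that aids presentation, possibly by sending it astray. Both tools reach beyond their targets, which can inflate those targets' apparent importance.

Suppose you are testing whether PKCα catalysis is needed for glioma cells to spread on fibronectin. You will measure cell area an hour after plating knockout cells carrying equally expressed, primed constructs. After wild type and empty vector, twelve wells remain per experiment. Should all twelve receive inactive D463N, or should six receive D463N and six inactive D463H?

The first layout stakes everything on one tool being selective, although functions built on common parts often fall together.

| Tool | Intended loss | Possible extra loss |
|---|---|---|
| YAP S94A | TEAD binding | SRF association |
| Sec22b knockdown | One delivery route | IRAP endosomes |
| PKCα D463N | Catalysis | Shape-dependent interactions |

Twelve wells could thus measure poor spreading precisely, while you assign it to the wrong cause.

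Split the wells, because one mutant's failure cannot show that catalysis is required. D463N is primed, but binds ATP over 1,000-fold more weakly than wild type, against about 100-fold for D463H. It can also lose cellular behaviour that D463H preserves or heightens. This has not held uniformly across laboratories, so measure both affinities by titration and follow turnover at 0, 4 and 24 hours in 500 nM PMA. Favour the allele that behaves most like wild type. If D463H rescues, check at endogenous expression for spreading beyond wild type, since it might bypass a normal requirement.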